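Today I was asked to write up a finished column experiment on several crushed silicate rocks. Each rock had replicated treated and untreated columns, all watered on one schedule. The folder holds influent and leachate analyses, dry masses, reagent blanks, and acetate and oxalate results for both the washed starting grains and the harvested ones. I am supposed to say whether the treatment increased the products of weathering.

I should compare treated columns with their equally leached controls and describe the result as a relative change in extractable pools. The starting grains make a poor zero. Despite washing, they may yield more than the harvested grains, basalt above all, because initial reactivity fades with leaching. Subtracting them mixes that loss with any new material and can flip the sign. Grinding damage is the likely cause, but it is unconfirmed, and I have no correction factor to borrow.

First I'll confirm that the extractions matched. Each pool is then blank-corrected molarity times extract volume times the ratio of column to subsample dry mass. I'll display initial beside final, and calculate treated minus control for each rock with its uncertainty.

Leachate export net of inputs, plus uptake if anything grew, stays separate as minimum release. I'll check the early samples for a flush that would suggest reactive material disappearing.

Unless surface observations and element ratios point to new phases, I can only offer the final pools as upper limits on extractable secondary products.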